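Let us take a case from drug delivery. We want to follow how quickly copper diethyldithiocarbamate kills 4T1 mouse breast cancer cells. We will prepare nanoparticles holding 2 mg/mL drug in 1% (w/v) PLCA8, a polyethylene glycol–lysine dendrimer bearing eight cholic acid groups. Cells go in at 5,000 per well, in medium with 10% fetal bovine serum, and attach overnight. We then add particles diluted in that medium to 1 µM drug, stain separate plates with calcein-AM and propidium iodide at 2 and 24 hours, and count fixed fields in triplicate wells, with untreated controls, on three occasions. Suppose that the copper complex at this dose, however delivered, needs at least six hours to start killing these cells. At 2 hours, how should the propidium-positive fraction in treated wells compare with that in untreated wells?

Since the drug needs at least six hours to start killing, any extra propidium staining at 2 hours would have to come from something added with it. The obvious candidate is PLCA8, because bile acids can permeabilise membranes. But 2 mg/mL of the complex is about 5.6 mM, so reaching 1 µM means a roughly 5,600-fold dilution. That takes the polymer from 10 mg/mL to about 1.8 µg/mL, equivalent to a few micromolar cholic acid groups at most. Free bile acids generally need hundreds of micromolar to millimolar concentrations to rupture cells. These groups are also tethered to a PEG-bearing scaffold, with serum albumin available to bind them. The carrier would have to be far more lytic than its structure suggests. Any leftover copper salt or free ligand is diluted by the same factor and should be similarly harmless to membranes over this period.

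Following the cells through to the count, dead ones could detach and be lost during staining, hiding some toxicity. That could matter at 24 hours, so stain without washing if you can. At 2 hours there should be few dead cells to lose, and both groups receive the same handling. Cells that have taken up drug and become stressed will still exclude propidium while their membranes remain intact.

You should therefore expect the propidium-positive fraction at 2 hours to be essentially the same in treated and untreated wells, probably a few percent in a healthy culture, with most cells calcein-positive. Drug-induced killing should become apparent in the 24-hour plates.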